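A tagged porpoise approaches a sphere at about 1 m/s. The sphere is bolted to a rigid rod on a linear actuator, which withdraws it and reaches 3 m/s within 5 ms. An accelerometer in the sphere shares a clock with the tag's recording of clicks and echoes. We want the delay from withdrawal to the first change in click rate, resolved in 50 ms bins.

Latency counted from acceleration onset equals latency counted from the reversal of echo range, plus the gap between those events. On a slack line, that gap can approach 100 ms, because tightening and rotation excite the sensor while barely altering the echo. Zero must then come from the echogram.

Here the rod permits neither motion, so the first acceleration is translation. Range reverses when the sphere passes 1 m/s, less than 5 ms later, which is negligible against a 50 ms bin. Take accelerometer onset as zero, and subtract it from the response time.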